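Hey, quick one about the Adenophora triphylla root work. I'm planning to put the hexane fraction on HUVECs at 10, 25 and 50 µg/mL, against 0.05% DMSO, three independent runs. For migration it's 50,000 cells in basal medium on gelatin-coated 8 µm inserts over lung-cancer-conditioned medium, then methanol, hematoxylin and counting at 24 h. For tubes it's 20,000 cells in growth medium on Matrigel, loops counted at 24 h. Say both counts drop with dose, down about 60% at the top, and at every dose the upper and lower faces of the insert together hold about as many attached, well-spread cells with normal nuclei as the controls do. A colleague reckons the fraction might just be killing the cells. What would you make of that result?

Let's ride along with a HUVEC. It has just been trypsinised, lands on gelatin in basal medium, and meets a greasy extract with little protein around to soak it up. It then has 24 hours to attach, spread and crawl through a pore. That is a vulnerable state, so our colleague's worry is reasonable. If it dies, it rounds up, condenses its nucleus or washes away, and we count fewer cells underneath.

But for killing to explain a 60% drop, we'd need a large share of cells missing or visibly damaged. Across both faces we find about the same number, well spread and with normal nuclei. Division is unlikely to have replaced such losses in one day in basal medium, especially while keeping the totals level at every dose. Our cell is still there at the moment we measure migration, and has simply stayed on top.

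Now let's put it on Matrigel. We haven't counted survivors there, and the matrix and cell number differ, so could it die only in that assay? It would need to be much more sensitive, yet it sees the same doses for the same time, with growth factors supporting it and serum and matrix probably binding some of the lipophilic material. The insert is likely the harsher test. Fewer loops also follow naturally if cells cannot move and rearrange properly.

So we'd read this as dose-dependent inhibition of endothelial migration and tube formation, with killing an unlikely explanation at up to 50 µg/mL over 24 hours. We'd show our colleague the two-face totals and the fraction that crossed, alongside the cell images. A live/dead stain on Matrigel would confirm the tube result directly. The data support anti-angiogenic activity in vitro, although they don't yet distinguish blocked chemotactic signalling from a general slowing of motility.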